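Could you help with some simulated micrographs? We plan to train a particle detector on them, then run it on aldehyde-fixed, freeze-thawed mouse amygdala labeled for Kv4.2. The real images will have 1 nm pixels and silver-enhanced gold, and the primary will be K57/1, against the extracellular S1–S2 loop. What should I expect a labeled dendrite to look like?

The part I would be careful about is turning a position on a topology diagram into a position in processed tissue. The two need not agree, and once an assumption is built into a measuring tool, the tool tends to reject the very observations that would correct it. If you draw grains outside the dendrite because the loop is drawn there, your detector may learn to discard most of the real label and report far too little channel.

Expect grains along the cytoplasmic side of the extrasynaptic membrane. Despite its immunogen, that is where K57/1 labels in fixed rodent amygdala, for reasons still unknown. Its peroxidase product also lies inside dendrites, and it marks the protoplasmic face of replicas, so you can't model this as scatter from large grains or oblique cuts.

The evidence is qualitative, so take your distances from a pilot. Hand-score both sides of crisply cross-sectioned membranes, check that an antibody against the intracellular C-terminus gives the same distribution, and check that identically processed knockout tissue loses the signal. Then place the simulated grains at the offsets you measured, and measure again if you change antibody or fixation.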